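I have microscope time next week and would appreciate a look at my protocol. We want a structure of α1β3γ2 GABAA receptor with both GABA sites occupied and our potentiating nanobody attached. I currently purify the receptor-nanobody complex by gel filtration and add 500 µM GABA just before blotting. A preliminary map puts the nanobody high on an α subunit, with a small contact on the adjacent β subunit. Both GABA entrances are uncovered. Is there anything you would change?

Add GABA before the nanobody, and keep it in every later buffer, including the gel filtration buffer. Your current order lets the potentiator act on unliganded receptor. Each β subunit carries loop C for one GABA site, so even that small, distant contact may close its lid early. You could lose one of your two ligands despite using 500 µM.

Split the preparation if you can. Give one portion GABA first, keep your present order for the other, and log the incubation times. In the latter, expect the touched β subunit's site to be the one lacking GABA.

Process both in C1. Within each map, set the threshold using GABA at the untouched site, then examine its partner, making sure the side chains are similarly resolved. Build only ligands you can see, since a shut pocket can have the same backbone whether filled or vacant.

Density that appears only with GABA first would support exclusion. If neither sample has it, look into competition, negative cooperativity and local resolution. The precedent is slim, so your nanobody may behave differently, but changing the order costs little.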